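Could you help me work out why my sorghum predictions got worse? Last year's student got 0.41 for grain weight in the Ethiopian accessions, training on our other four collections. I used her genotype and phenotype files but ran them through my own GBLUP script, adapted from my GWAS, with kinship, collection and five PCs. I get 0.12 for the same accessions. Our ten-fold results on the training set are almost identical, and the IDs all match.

My bet is the fixed collection effect and five PCs. They control structure in GWAS, but can damage the ranking within a collection absent from training. The collection effect can strip out genetic signal that kinship would use, and the unshrunk PC slopes can extrapolate badly to the Ethiopian accessions. Ten-fold validation hides this because every collection being predicted is represented in training. These terms don't hurt in every dataset, so check:

1. Refit with only an intercept and kinship. If you get about 0.41, keep that model.
2. Add collection and PCs back separately to find the culprit, checking whether your predictions include the fixed effects.
3. If it stays low, check that kinship was built across all five collections together, with consistent coding and row order, then compare your matrix and phenotype adjustments with hers.

Judge future changes by leaving out one training collection at a time and scoring accuracy within it.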